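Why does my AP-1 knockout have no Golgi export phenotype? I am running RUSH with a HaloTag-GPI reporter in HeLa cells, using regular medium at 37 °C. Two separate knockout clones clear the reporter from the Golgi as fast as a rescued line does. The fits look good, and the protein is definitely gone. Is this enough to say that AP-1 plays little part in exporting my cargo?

A Golgi decay curve records how fast cargo leaves, but says nothing about which carrier took it. With AP-1 missing, microtubule-based tubules can take over and export normally separated proteins together, leaving your fit unchanged.

To find out, remove their tracks. Split the knockout and rescued cells into vehicle and 10 µM nocodazole groups, pretreat for four hours, and keep the drug in during a two-hour movie. You should see dispersed stacks and continued export in rescued cells. Include every stack using a Golgi marker, and check for late arrival, which can resemble slow export.

From the peak onward, fit F(t) = A·exp(−t/τ) + C. Divide knockout τ by rescued τ within each treatment, and repeat independently. A quotient that grows under nocodazole suggests a hidden bypass. Because the treatment is artificial, this shows involvement in microtubule-independent export without telling you how much traffic normally uses AP-1.

Finally, co-release the cation-dependent mannose 6-phosphate receptor without nocodazole and look for extra tubules holding both cargoes. Evidence for such mixing rests on few cells, so compare your lines directly.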